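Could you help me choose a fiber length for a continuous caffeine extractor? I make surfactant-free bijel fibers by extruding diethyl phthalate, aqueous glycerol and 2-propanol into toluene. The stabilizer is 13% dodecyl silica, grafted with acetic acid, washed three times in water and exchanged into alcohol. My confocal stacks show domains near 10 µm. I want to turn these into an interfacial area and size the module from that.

Remake the fibers before sizing anything, because you could gain roughly tenfold in area per volume. Your washes probably left the silica near pH 3, and its weak ionization carries into the alcohol. Bring the washed aqueous dispersion to a measured pH of 8 with 0.1 M NaOH, then exchange it twice into 2-propanol. Expect much finer domains, even though wetting barely shifts and charge would seem to oppose adsorption. Confirm the size across the whole fiber, and calculate area and length from those new stacks, allowing for greater flow resistance.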